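A refolding assay is meant to measure how much denatured enzyme recovers. If a helper protein, or chaperone, keeps recapturing the subunits, they assemble late, and the initial reaction rate misses enzyme that will soon be working.

Another assay measures white cell activity from light emitted by stimulated blood. For unknown reasons, horse samples peak near an hour, much later than pig samples, so a half-hour recording makes them look feeble. Both measurements mistake lateness for lack.

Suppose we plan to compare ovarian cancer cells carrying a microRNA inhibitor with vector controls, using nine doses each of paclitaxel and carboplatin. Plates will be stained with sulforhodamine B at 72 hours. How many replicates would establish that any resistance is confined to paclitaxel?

That claim requires a negative result at one deadline, when an unfinished response can resemble none. Here the late event is death. Carboplatin-damaged controls probably linger and stain like survivors, narrowing the gap between the lines and making resistance appear paclitaxel-specific.

No number of replicates repairs this, and a paclitaxel shift validates the timing only for paclitaxel. Carboplatin curves that overlap at 72 hours can conceal over tenfold resistance, although the evidence comes from one line. Run three or more independent experiments, each with parallel 72- and 120-hour exposures. Keep untreated wells growing, normalize each line to its own, and report the modified-to-control IC50 ratio at each time.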